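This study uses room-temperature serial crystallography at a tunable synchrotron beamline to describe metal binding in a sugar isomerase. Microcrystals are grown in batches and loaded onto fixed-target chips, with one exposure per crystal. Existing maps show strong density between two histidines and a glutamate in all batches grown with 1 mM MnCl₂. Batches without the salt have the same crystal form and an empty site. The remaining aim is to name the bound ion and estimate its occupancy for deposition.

The site's histidine and carboxylate ligands generally bind zinc more tightly than manganese. Stray zinc could therefore dominate even though filling requires MnCl₂. Testing manganese alone would miss this, since an equal mixture still jumps about threefold at that edge.

1. We will record emission spectra at about 12 keV from both kinds of batch and an empty chip. These list candidate metals without locating them.

2. We will scan each candidate's edge, always including zinc, and collect low-dose anomalous data at 6.50 and 6.60 keV for Mn and 9.60 and 9.70 keV for Zn. Other detected metals will get their own pairs, such as 7.07 and 7.17 keV for Fe. Because each crystal is exposed once, we will interleave energies within one batch.

3. We will calculate anomalous difference maps with common phases and resolution. Heights in σ depend on each dataset's noise, so we will normalize to well-ordered sulfurs: A = f″(S) × site peak / mean sulfur peak. Here f″(S) is about 0.8 electrons near the Mn edge and 0.4 near the Zn edge.

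4. We will fit A ≈ q(Mn)f″(Mn) + q(Zn)f″(Zn) for the occupancies q, adding terms for other metals if needed. At 6.50, 6.60, 9.60 and 9.70 keV, f″(Mn) is about 0.5, 3.9, 2.1 and 2.1, and f″(Zn) is about 1.0, 1.0, 0.5 and 3.9.

5. We will grow a batch with 10 µM ZnCl₂ alongside 1 mM MnCl₂ and check that the relative zinc signal rises.

6. We will report a mixture if both edges show jumps, and a single metal only if adequate data show no competitor's jump. Otherwise, the assignment will be provisional.

Occupancies will be rough because sulfur peaks are weak and B-factors differ. They will establish neither the source of any zinc nor the metal used in vivo.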